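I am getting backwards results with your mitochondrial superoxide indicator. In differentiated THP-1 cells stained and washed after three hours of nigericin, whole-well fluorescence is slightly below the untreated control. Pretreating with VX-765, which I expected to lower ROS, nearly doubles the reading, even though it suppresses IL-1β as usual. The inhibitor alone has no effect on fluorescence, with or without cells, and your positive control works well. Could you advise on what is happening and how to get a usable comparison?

The likeliest explanation is cell loss. Three hours of nigericin causes extensive pyroptosis, and dead cells wash away or load dye poorly. VX-765 blocks caspase-1, keeping more cells in the well, so total fluorescence rises. You can confirm this with supernatant LDH and nuclear counts after washing.

For a usable comparison, we suggest loading and washing before adding nigericin, then reading every five minutes for 60 to 90 minutes without further washes. Keep VX-765 present throughout.

Also run each condition with and without 5 mM glycine, from an hour before nigericin through all washes and reading. It suppresses rupture but leaves gasdermin D pores active, so it can reveal ROS hidden by lysis. Protection needs confirming in your THP-1 cells: LDH should fall to about the VX-765 level, with baseline fluorescence unchanged. If LDH stays higher, shorten the treatment.

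If death starts too quickly, use imaging or flow cytometry with a far-red viability dye to measure fluorescence per intact cell, although this excludes cells with open pores. VX-765 may still leave ROS unchanged, since nigericin also stresses mitochondria upstream of caspase-1.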